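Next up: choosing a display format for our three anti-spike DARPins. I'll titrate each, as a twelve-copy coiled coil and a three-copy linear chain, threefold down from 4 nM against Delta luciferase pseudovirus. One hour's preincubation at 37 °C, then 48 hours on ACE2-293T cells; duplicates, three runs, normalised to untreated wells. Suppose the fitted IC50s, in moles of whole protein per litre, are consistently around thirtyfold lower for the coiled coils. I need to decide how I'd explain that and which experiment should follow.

Let's start with the units. Each coiled coil carries four times as many DARPins, so thirtyfold per molecule becomes about 7.5-fold per DARPin. Counting binding sites explains only part of the gap.

Now we follow the proteins through the tubes, tips and medium. At subnanomolar concentrations, plastic can remove an appreciable fraction. To explain the remainder, though, we would need to lose nearly 90% of the linear chain selectively, for all three binders. That is unlikely if we dilute in serum-containing medium. Dilution and the hour at 37 °C might also dissociate some coiled coils, but that should shrink their advantage.

Next we reach the cells and luciferase. Could the scaffold lower light output without blocking entry? It would have to harm cells or inhibit the reporter at picomolar concentrations, which is implausible for these proteins. Ordinary carryover from purification is also enormously diluted.

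So we would read this as a real gain in neutralising potency, most likely from avidity. Twelve binders can rebind rapidly and may bridge neighbouring spikes, whereas three have fewer options. Reach and steric bulk could contribute too, since geometry changes along with copy number. We would take the coiled coil forward, reporting both the thirtyfold and 7.5-fold figures. Next we would keep that scaffold fixed and replace active DARPins with nonbinding ones, comparing twelve, six and zero active copies, with monomer and linear chain alongside. If potency per active DARPin rises with copy number, that supports avidity. If it stays flat, scaffold geometry or bulk is the better explanation.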